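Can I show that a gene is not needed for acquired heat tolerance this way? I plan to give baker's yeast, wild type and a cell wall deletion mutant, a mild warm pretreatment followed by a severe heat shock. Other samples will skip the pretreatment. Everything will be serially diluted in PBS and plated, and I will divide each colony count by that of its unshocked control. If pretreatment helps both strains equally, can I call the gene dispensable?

**Best answer:** First check that your cells survive the dilution. *Candida albicans* tps1Δ cells grown on lactate lose viability in PBS alone. Whether your mutant does is an open question, and your unshocked control will not necessarily correct for it. With d as the fraction surviving dilution:

Measured survival = true survival × d(shocked) / d(unshocked).

If that ratio changes with pretreatment, the apparent protection is wrong, however well your replicates agree.

Take both strains from every group, including the warmed and shocked ones. Hold part of each sample in PBS and part in fresh growth medium for 20 minutes, then plate. Divide the PBS count by the medium count. Cells can divide in medium, so judge any shortfall in the mutant against the wild type's.

Keep PBS if its counts stay close to those in medium and the mutant does no worse than the wild type in any group. Otherwise, try 1 M sorbitol, which has to pass the same test. Call the gene dispensable only if equal protection holds in a diluent that passes.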